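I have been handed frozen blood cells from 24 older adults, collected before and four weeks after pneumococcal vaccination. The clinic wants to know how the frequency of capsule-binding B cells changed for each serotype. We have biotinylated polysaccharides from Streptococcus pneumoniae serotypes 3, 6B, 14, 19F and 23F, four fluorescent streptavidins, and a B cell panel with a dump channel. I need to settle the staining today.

These counts come from B cells capturing polysaccharide displayed on fluorescent streptavidin, so I should ask what could capture it besides the B cell receptor. With sialylated capsules, such as those of group B Streptococcus, some B cells apparently bind through Siglecs. They survive dump, decoy and dual-colour gates, and I would pre-block with 10 µg/mL anti-Siglec-9.

My five capsules are pneumococcal, however, and none contains sialic acid. That blocker has nothing to prevent here, so I will stain as usual.

Four colours give six pairs, which covers five serotypes and leaves one empty for background. I will assemble each colour separately at a 4:1 molar ratio of polysaccharide to streptavidin, quench with 28 µM biotin, and spin at 2,500 × g for five minutes. After viability dye, Fc block and surface markers, I will reserve a no-multimer control and stain the rest at about 5 µg/mL for 30 minutes on ice. I will wash, count B cells carrying exactly their assigned pair, and compare each donor's two visits.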